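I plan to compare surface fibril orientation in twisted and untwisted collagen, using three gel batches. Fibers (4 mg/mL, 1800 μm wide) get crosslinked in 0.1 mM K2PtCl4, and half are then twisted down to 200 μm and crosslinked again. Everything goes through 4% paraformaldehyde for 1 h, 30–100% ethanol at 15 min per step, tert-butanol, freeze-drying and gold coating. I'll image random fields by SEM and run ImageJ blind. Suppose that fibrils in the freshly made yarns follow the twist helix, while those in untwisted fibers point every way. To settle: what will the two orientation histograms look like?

Let's draw the two surfaces first. Going from 1800 to 200 μm reduces the cross-section about 80-fold, so at similar length we have turned a 4 mg/mL gel into a yarn of very roughly 300 mg/mL. Its fibrils are tightly packed, crosslinked again in the twisted position, and then fixed. The untwisted fiber remains an open, watery mesh.

Could preparation manufacture alignment? Ethanol and drying do shrink collagen, and shrinkage rotates fibrils if it is unequal in different directions. Suppose we lose 20% more width than length. A fibril at 45° to the axis moves to about 39°, which gives a random network only a gentle axial bias. For a sharp false peak, we would need severalfold unequal shrinkage, such as a fiber collapsing while held at fixed length. Graded ethanol followed by sublimation of tert-butanol largely avoids the surface tension that causes such collapse. The loose control is also the more vulnerable sample, so this artifact would probably narrow the contrast slightly. The dense yarn has little room to rearrange, and its helix is there before drying.

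We should also ask whether pooling fields could smear out a real peak. It could if yarns lie at arbitrary angles on the stub, but measuring from each fiber's own axis solves that. Curvature distorts angles near the edges, while fields near the crest are nearly flat. We see only the upper face, so one twist direction gives one tilt.

We should therefore expect the twisted yarns to give a clear single peak, offset from the long axis by the surface helix angle, and the untwisted fibers to give a broad, nearly flat histogram across 180°, perhaps with weak local bumps. Drying may shift the peak by a few degrees or change its width, but the contrast should hold across all three batches and reflect real alignment in the wet yarn.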